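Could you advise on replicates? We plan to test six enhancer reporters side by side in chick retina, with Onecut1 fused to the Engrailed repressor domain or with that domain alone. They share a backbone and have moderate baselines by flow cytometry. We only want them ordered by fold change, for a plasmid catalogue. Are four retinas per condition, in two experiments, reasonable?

You are measuring responses to a treatment that disturbs the whole cell, and such treatments can lift many readouts together. This fusion can raise even unrelated enhancers two- to fourfold, so a claim of specific induction would need an unrelated enhancer for comparison, with its own replicates.

Your catalogue, however, needs only an order. The broad rise may well occur, but correcting for it means dividing all six fold changes by the same number, which leaves each in its place.

Go ahead with four retinas per condition in both experiments. Divide each reporter's mean percentage of positive cells with the fusion by its mean with the domain alone, and list the results from largest to smallest.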